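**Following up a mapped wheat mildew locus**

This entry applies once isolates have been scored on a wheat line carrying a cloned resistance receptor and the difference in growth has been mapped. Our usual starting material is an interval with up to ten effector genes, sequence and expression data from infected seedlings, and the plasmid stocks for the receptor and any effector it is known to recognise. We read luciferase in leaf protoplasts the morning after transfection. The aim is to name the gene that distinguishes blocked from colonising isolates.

Test every candidate allele with receptor plus recognised effector, as well as with receptor alone, on the first plate. The locus may encode a suppressor while the recognised effector, or trigger, is conserved elsewhere and leaves no mapping signal. A suppressor shows itself only when there is death to prevent.

1. **Review the trigger's location, presence, sequence and expression.** An intact, expressed copy in colonisers suggests suppression. A validated trigger inside the interval that explains growth makes rescue tests less pressing. Without a known trigger, record negative pairs as unresolved.

2. **Clone the trigger and candidates from both isolate classes.** Retain all genes with protein or expression differences, because one change can suffice. Omit signal peptides for intracellular receptors so that the proteins stay inside.

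3. **Establish trigger-dependent death in wheat.** Other species may lack signalling partners. Lower receptor DNA if it kills alone, since that narrows the measurable range.

4. **Plate all combinations together.** Include receptor alone (B), receptor with trigger (D), receptor with each allele, and receptor with trigger and each allele (S). Only the last can reveal suppression.

5. **Balance and control the mixtures.** Hold trigger dose steady and substitute neutral construct for anything omitted, so that dosage cannot imitate rescue. Duplicate the mixtures without receptor to detect toxicity and general luciferase changes.

6. **Calculate (S − D)/(B − D) per preparation.** Batches differ, so alleles must be compared within them. Partial rescue counts.

7. **Interpret alleles as pairs.** Record suppression when the colonising allele rescues, the blocked allele does not, and neither disturbs baseline. Record recognition when only the blocked allele causes receptor-dependent death. Do not substitute binding or phosphorylation, which unrecognised variants can show.

8. **Check predictions against the isolate collection.** Support for this design rests on overexpression and association, so each assignment needs checking. Label other variants untested, and note the wheat line, because one receptor's suppressor can activate another.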